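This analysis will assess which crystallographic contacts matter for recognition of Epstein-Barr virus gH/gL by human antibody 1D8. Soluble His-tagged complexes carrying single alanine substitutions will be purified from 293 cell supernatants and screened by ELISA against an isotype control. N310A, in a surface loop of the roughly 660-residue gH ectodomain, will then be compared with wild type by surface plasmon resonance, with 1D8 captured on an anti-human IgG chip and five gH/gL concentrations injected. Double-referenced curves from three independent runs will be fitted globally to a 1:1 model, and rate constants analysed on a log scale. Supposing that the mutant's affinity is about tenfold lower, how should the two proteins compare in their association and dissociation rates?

We expect N310A to dissociate roughly tenfold faster than wild type and associate at a similar rate, probably within about twofold. Removing a side-chain contact usually shortens the life of a complex much more than it slows its formation.

Global misfolding could also weaken binding, and a largely inactive preparation would show a lower apparent association rate with little change in dissociation. However, one alanine in a surface loop is unlikely to unfold an ectodomain this large, and secretion as an assembled gH/gL complex selects for folded protein. The expectation therefore stands: the affinity loss should come mainly from faster dissociation, consistent with N310 helping to hold bound 1D8 in place.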